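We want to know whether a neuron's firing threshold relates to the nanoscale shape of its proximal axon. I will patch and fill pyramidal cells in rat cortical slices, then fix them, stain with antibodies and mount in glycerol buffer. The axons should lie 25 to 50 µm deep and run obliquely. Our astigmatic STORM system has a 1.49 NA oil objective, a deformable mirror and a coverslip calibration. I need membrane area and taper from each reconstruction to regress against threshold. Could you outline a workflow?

Your area and taper measurements both depend on z, so the acquisition is the part to get right first. At these depths in glycerol-mounted cortex, the astigmatism that works at the coverslip loses axial encoding, even with mirror correction and a sample index near that of the oil. The planes along an oblique axon would not join. Because cells lie at different depths, imaging errors could also pass for differences between neurons.

You cannot rescue this afterwards with a deep calibration. Height error is about the uncertainty in a spot's width difference divided by the slope of that difference against z, and recalibrating leaves the slope as it is. Use this workflow instead.

1. Before patching, measure the width-difference curve near the coverslip.
2. Simulate the point spread function through your depth range for your objective and buffer. I suggest beginning with the index mismatch, subtracting just the modes the mirror corrects, and tuning the model to agree with your measured curve.
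3. At each depth, select the astigmatism amplitude that gives that same curve. The amplitudes will rise with depth, and applying them is what makes the reconstruction possible.
4. Locate each filled axon and note the depth of every plane needed to cover it. Favour cells whose axons stay within 50 µm, where this method works in stained cortex. Deeper down, background fluorescence hampers correction and detection, whatever astigmatism you add.
5. Correct the aberrations, add the amplitude for the current plane on top, and record overlapping planes along the axon.
6. Calculate z, stitch the planes, and extract area and taper from the merged volume.

Restoring the encoding does not itself establish absolute axial accuracy, so report the dimensions as estimates. Have the amplitudes ready before you patch the first cell, and run the regression on axons acquired this way.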